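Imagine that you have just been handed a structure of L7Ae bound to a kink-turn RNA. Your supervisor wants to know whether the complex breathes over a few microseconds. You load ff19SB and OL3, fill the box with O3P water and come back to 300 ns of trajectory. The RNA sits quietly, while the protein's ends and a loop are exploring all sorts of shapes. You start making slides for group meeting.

Before you write "better sampling" on a slide, play the movie. Are the helices fraying? Has that loop lost its packing? O3P is polarizable, which sounds ideal around RNA, but with these force fields it can disorganize a protein in the time you have just simulated. Trouble starts at termini, long loops and any metal sites. Quiet RNA won't warn you, so give the protein its own RMSD plot. Compact complexes may survive, and few have been examined, which is why you look.

For the long runs, go back to fixed charges. Now, you may think that means choosing OPC and relaxing. But OPC can hold a complex together for half a microsecond and still disrupt intricate RNA folding later. There is limited evidence that it can break up the interface as well.

So set up replicas two ways, with ff19SB/OL3 in OPC and with ff14SB/OL3 in SPC/E. List the protein-RNA contacts and the kink-turn's tertiary hydrogen bonds, and follow them from first frame to last. If the kink opens only in OPC, you can't yet call that breathing.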